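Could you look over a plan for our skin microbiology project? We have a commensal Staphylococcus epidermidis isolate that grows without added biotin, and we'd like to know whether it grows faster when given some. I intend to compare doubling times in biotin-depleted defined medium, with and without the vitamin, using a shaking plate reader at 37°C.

Add a 30°C run, because 37°C alone could conceal a benefit. For S. aureus JE2 in biotin-depleted Tris minimal succinate, 4 nM biotin makes no detectable difference at 37°C, yet lowers doubling time by around a third at 30°C. Other labs' results are mixed, and the pattern is unproven for your species, so check it directly.

Divide one washed, dilute inoculum between 0 and 4 nM biotin, with three wells of each at each temperature. Compare doubling times within each temperature, and wait for the cooler curves before calling your isolate unresponsive.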